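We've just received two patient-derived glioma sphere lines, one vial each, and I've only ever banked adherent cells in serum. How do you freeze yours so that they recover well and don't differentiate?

Freeze them as small spheres in serum-free medium with 10% DMSO, since serum promotes differentiation. CryoStor CS10 is a good alternative for fragile lines.

1. Expand for two or three passages, then bank five to ten vials per line.
2. Harvest spheres at around 100 µm, two or three days after splitting, because large ones survive poorly.
3. Spin at 200 g for five minutes and gently resuspend roughly 1–2 million cells in 1 ml of cold freezing medium.
4. Leave overnight at −80°C in a controlled-cooling container, then transfer to liquid nitrogen.
5. Thaw quickly, wash out the DMSO and seed densely with fresh EGF and FGF2, each at 20 ng/ml.

Keep both cultures going until a test vial has regrown, which can take a week or two.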